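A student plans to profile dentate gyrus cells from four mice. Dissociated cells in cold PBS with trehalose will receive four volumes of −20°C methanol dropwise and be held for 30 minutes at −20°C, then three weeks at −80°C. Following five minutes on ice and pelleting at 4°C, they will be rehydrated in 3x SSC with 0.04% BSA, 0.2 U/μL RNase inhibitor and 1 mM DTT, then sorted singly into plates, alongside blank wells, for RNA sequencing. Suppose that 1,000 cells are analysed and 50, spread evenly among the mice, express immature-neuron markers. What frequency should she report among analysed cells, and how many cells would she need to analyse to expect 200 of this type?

The main concern is whether RNA survives well enough for immature neurons to be recognised. Methanol at 80% dehydrates cells and precipitates their proteins, largely halting RNase activity, and three weeks at −80°C allows very little chemical breakdown. Rehydration is the vulnerable step, because RNases can regain activity and the cells are now permeable. However, cold, high-salt 3x SSC helps preserve and retain RNA, while the inhibitor, kept active by DTT, adds protection. Some transcript loss is likely, but changing the count materially would require enough damage to erase a multigene signature or make these cells preferentially fail quality control. Neither is likely under these conditions.

Dissociation and sorting could also recover some cell types more readily than others. That would matter for estimating abundance in intact dentate gyrus, but the requested frequency concerns analysed cells. The even spread also shows that no single mouse drives the result.

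She should report 50/1,000, or 5% of analysed cells expressing immature-neuron markers. To expect 200 with the same preparation, she needs 200/0.05 = 4,000 analysed cells in total, or 3,000 more, sorting extra to cover blanks and failed libraries.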